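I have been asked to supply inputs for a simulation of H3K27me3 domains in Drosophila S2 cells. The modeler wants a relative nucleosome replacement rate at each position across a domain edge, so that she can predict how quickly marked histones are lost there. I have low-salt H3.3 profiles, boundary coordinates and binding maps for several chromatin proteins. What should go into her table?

Scaling the rates to H3.3 would be easy, but the amount of H3.3 reflects both deposition and removal. In these cells, average low-salt H3.3 peaks just on the active side of dCTCF-bound boundaries, and of several other classes, exactly where metabolic labeling of new histones falls below its surroundings. I would be building in a hotspot that labeling contradicts, and her predictions would inherit it.

So I need S2 labeling data, such as CATCH-IT, with nucleosome density beside it. I'll group the boundaries by the proteins bound within 1 kb, because H3.3 and labeling rise together at GAGA factor sites and pooling could hide opposite behaviors. For each group, I'll plot all three averages across the boundary and its flanks. Wherever H3.3 rises and labeling doesn't, I won't derive a rate from H3.3.

I shouldn't enter the dip as slow replacement either. Those positions are depleted of nucleosomes, so slower turnover per nucleosome isn't established. She will get labeling and density profiles for each class, with H3.3 in a separate column headed "enrichment."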